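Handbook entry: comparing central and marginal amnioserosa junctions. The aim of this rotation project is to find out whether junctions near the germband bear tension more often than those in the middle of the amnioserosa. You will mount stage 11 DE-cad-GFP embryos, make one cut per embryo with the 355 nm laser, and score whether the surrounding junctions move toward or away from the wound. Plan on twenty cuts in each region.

1. **Use embryos carrying Histone-RFP as well as DE-cad-GFP.** At this stage, surrounding junctions usually move into an amnioserosa cut within about five seconds, as compressed material does. The occasional outward movement goes with cutting the nucleus below. That rests on the two being seen together, and not on a designed test, but the second marker is required for this project. In GFP alone, such cuts pass for tensed junctions.

2. **Take two-channel z-stacks at 0.3 µm steps, extending through the nuclei.** Many nuclei stretch past their own cell's border and under the next cell. A single junctional plane will not show what lies beneath your target.

3. **Capture stacks 0.8 s before and 4.8 s after the cut.** This interval covers the early movement that you will score.

4. **Log every cut as a nuclear hit or a miss.** This is the most important entry in your records. The laser can damage material above and below its focal plane, so a well-aimed shot is no assurance of a miss. Inspect the slices at the cut position.

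5. **Overlay the before and after projections.** Score the neighbouring junctions as moving inward, outward or not at all.

6. **Image uncut tissue on the same schedule.** This shows how much displacement comes from drift.

7. **Make germband cuts in each session.** Their recoil is valid evidence of tension and shows what a true positive looks like on our rig.

8. **Separate the outward cases by nuclear status.** Cutting a nucleus may itself push the surroundings outward, or a bulging nucleus may stretch the junction above it. Either prevents a clean reading of that junction. Outward movement over an intact nucleus needs a different explanation and stays in the analysis.

9. **Compare the regions using cuts that missed nuclei.** Otherwise, a difference in how often you strike nuclei could look like a difference in tension. Report each region's hits in their own column, and count none of them as tensed junctions.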